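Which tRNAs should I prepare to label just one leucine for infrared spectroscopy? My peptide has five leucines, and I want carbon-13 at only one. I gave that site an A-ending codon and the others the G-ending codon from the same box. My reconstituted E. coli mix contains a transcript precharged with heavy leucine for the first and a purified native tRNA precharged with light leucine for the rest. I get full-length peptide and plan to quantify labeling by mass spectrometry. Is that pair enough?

Make both as transcripts, along with any other leucine tRNA you include. Full-length product doesn't tell you which tRNA filled the site. Your native tRNA has C at its wobble position and can read the A-ending codon anyway, probably because its modifications improve its handling by EF-Tu and the ribosome. That would dilute your label.

Use hyperaccurate S12 ribosomes as well, since transcripts can also misread on ordinary ones. Changing ribosomes alone is unlikely to rescue your pair: they exclude G:A at the third position but tolerate C:A, which is exactly your mismatch.

To check, derivatize a sample of the charged pool, digest it with nuclease P1 and confirm equal heavy and light species by mass spectrometry. Run a separate reporter for each codon at 37 °C for 30 minutes, using roughly 5 µM per tRNA without free leucine or its synthetase. Subtract natural isotope overlap if the products lie within four daltons, then calculate heavy/(heavy + light).

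Test both codons, because unmodified wobble U can read a poorly defended G-ending codon. Few mixtures have been characterized, so remeasure whenever you change ratios.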